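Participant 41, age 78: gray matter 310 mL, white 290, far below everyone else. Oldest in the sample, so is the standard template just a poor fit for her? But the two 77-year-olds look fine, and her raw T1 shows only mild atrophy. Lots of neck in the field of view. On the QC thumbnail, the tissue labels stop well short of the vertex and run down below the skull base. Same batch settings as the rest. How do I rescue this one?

This looks like failed brain extraction rather than a template problem. The extra neck pulls BET's starting center downward, so it cuts off the top of the brain and keeps tissue below the skull.

Run fslreorient2std, then robustfov -i T1 -r T1_crop, and confirm that the vertex and cerebellum survive. Follow with bet T1_crop T1_brain -R -m, using your usual -f. Check the mask in sagittal view, then rerun FAST and any registration.

If it still misses, supply a mid-brain center in voxels with -c instead of -R, or lower -f to about 0.35. SynthStrip is the fallback, ideally for everyone, since its masks differ systematically.

She shouldn't need excluding. Do check other scans with lots of neck, because milder clipping can leave believable volumes.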